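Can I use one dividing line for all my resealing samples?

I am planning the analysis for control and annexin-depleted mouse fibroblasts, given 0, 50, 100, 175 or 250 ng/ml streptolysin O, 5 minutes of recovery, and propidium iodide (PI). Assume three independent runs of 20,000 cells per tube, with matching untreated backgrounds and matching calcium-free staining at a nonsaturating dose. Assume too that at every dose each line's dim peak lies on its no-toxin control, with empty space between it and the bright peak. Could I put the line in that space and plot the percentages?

Best answer: Yes, that is the right analysis for the data you describe.

A gate in the valley causes trouble when cells take up some PI but too little to cross it. In toxin-wounded fibroblasts, this appears as a dim peak displaced to the right or as a smear between the peaks. Those cells, presumably only partly sealed, get pooled with the repaired ones, and a leaky line can pass for normal. The pattern isn't consistent across labs, which is why it pays to look at your own overlays.

Your description already supplies the answer. Both dim peaks coincide with their untreated controls at every dose, and the space above them is empty. There are no partly stained cells for the gate to misplace. A boundary at the upper edge of the untreated population would sort essentially the same cells into the same groups.

You can proceed in the ordinary way.

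1. Remove debris and doublets with the same criteria throughout, taking care to retain the wounded cells.

2. Within each run, put one gate in the empty valley and apply it to both lines at all doses.

3. Calculate PI exclusion as the number of cells below the gate divided by the total analyzed, multiplied by 100.

4. Plot exclusion against toxin concentration for each line, including zero. Show the three runs individually, and treat runs as your replicates when estimating uncertainty.

5. Present the calcium-free results beside the curves. Their agreement below saturation, together with the matching backgrounds, lets you interpret a gap between the curves as a difference in repair.

6. Include a representative histogram overlay so that readers can see where the gate sits.

Consistently lower exclusion in the depleted cells would indicate impaired repair, while overlapping curves would mean no detectable defect under these conditions. Keep your 5-minute recovery and draw the line in the valley.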